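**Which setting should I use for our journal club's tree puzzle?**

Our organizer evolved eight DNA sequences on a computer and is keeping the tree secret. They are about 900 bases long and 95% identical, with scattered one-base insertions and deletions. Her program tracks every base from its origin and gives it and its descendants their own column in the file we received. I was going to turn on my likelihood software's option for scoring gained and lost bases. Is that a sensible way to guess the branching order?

**Best answer:** Yes, turn on the indel model and use the file as supplied. Treating gaps as missing becomes the safer choice for topology when a ClustalW-style aligner has guessed the columns. Such programs can stack unrelated bases even in very similar sequences, forcing the model to infer events that never happened. Your columns record each base's actual ancestry, so that error cannot occur, and one-base events fit the model's assumptions. Ignoring the gaps would throw away good evidence. Submit the maximum-likelihood tree, remembering that better odds do not guarantee a correct answer.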